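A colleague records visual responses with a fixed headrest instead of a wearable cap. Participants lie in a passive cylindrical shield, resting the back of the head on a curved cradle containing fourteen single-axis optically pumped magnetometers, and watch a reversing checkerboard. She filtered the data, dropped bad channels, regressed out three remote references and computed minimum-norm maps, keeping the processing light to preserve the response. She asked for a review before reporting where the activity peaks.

The pipeline preserves amplitude, but that does not show that it gives the clearest response. A cradle is still a small cluster in a passive shield, where interference can outlast reference regression and pull a source maximum off target.

She should build a second version with first-order homogeneous field correction. This means arranging the n unit sensing directions as rows of N, calculating M = I − N pinv(N), passing both data and lead field through M, and inverting at rank n − 3. Her traces may come out half as tall and still stand further above the noise.

Holding channels and trials fixed, she should then score both versions, at sensors and sources, by |peak mean − baseline mean| / baseline standard deviation. The corrected version wins if this ratio improves across participants and its maximum lies credibly in visual cortex.

The gain is not established for this cradle. If its sensors are nearly parallel and cover only one field lobe, correction could do harm. She can check by comparing ‖Ml‖/‖l‖, for the target's lead field l, with the share of baseline noise that remains.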